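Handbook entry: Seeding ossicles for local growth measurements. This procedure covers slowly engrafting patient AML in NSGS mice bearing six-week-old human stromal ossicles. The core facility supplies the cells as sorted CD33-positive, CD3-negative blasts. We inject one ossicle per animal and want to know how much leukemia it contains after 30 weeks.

1. Confirm the sort purity. Local injection risks graft-versus-host disease when unsorted cells receive only brief OKT3 treatment, but sorting has already removed the T cells here.
2. Inject the ossicle as planned, because purified blasts give no reason to change routes.
3. Monitor weight and stain blood monthly, including CD3. Results are mixed across labs, so verify that T cells stay absent in yours.
4. Analyze each ossicle separately from mouse marrow at harvest, because weak grafts can leave the blood negative.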